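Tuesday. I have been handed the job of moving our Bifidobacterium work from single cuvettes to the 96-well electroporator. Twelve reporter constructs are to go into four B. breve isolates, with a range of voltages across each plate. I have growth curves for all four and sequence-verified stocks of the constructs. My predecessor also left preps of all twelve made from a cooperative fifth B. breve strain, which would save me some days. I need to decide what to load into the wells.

The instrument changes the pulse, but the DNA still meets each isolate's restriction enzymes once inside. I cannot count those inherited preps as partly protected. Their donor derives from none of my recipients, and its methylation could make them worse than unmethylated plasmid, despite the shared species name. I will therefore remake all twelve in dam⁻ dcm⁻ E. coli. Since the size of the penalty is uncertain, I can spare triplicate wells to compare sources at equal mass and voltage. An old prep earns its place only in an isolate where it wins.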